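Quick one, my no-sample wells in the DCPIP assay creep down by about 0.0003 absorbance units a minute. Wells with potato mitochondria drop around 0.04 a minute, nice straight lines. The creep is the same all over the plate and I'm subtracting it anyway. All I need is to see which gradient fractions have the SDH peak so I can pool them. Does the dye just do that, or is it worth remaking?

Yes, the dye just does that, and it isn't worth remaking. DCPIP fades slowly with light and traces of reductant, especially if there's PMS in the mix. Your drift is under 1% of the sample rate, uniform and already subtracted, so it won't change which fractions form the peak.

Assay the same volume of each fraction, plot the corrected slopes against fraction number, and pool the peak. Taking everything above about half the maximum is a reasonable cut, or include the shoulders if yield matters more than purity.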